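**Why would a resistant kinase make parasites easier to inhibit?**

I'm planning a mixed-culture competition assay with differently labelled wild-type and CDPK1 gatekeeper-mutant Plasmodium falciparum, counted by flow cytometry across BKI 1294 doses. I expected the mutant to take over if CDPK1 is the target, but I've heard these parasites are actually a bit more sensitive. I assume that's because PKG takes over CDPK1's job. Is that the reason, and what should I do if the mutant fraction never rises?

The effect is real, and counting the lines in one flask won't remove it. The purified mutant enzyme is more than tenfold resistant but only about half as active on a stand-in substrate. The parasites grow normally, yet are around 1.5-fold more sensitive to BKI 1294, and similarly more sensitive to a PKG inhibitor. Don't expect a takeover.

The reason is less certain. BKI 1294 also hits PKG, so compensation by PKG or a kinase under its control would fit, but so would a weakened shared pathway or a clonal difference. A CDPK1 inhibitor that spares purified PKG, and that the mutant enzyme resists, gives neither resistance nor extra sensitivity in parasites. PKG inhibition alone therefore doesn't account for the missing resistance, and it remains unknown whether compensation can conceal true on-target action.

Since the competitors differ in kinase activity as well as drug binding, failure to enrich isn't enough to dismiss CDPK1. I would do the following.

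1. Compare the two enzymes on a separate substrate, correcting for protein amount. Autophosphorylation can hide a large loss.
2. Compete two independent mutant clones against wild type, each with a vehicle control.
3. Run the same mixtures with an unrelated antimalarial.
4. Measure CDPK1 inhibition in each line, treated separately.
5. Test your inhibitors on purified PKG. To probe the shift, you can add dose series of a selective PKG inhibitor and a PKG-sparing CDPK1 inhibitor that the mutant enzyme resists.
6. Convert counts to each line's growth relative to vehicle, fit EC50 values, and calculate mutant-to-wild-type ratios with intervals on the log scale. Use enough independent mixtures to distinguish 1.5-fold from no change.

If the clones disagree or the unrelated drug also shifts, resolve that difference first. If extra sensitivity is limited to compounds that hit PKG, investigate increased reliance on PKG. If the mutant resists only the PKG-sparing compound, conclude that the allele works and BKI 1294 probably also acts elsewhere. If it resists neither CDPK1 inhibitor, plan your next experiments with off-target action as a leading explanation.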